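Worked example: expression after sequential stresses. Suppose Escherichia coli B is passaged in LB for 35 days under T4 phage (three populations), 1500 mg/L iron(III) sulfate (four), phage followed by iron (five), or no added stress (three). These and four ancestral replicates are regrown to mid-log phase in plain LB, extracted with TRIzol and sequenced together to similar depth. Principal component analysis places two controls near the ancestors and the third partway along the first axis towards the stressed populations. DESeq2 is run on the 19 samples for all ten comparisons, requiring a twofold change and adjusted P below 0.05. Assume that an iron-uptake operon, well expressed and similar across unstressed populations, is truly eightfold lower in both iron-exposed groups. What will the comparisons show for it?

The operon will be called significantly lower, at a log2 fold change near −3, in both iron-exposed groups against the ancestors, the controls and, provided phage alone leaves it unchanged, the phage-only group. The remaining four comparisons should show no difference.

The displaced control could matter if it had unusual expression of this operon, which would shift the control mean and inflate its dispersion. However, principal components summarise many genes, and this operon is similar across the unstressed populations. Its counts are high, its dispersion is estimated using all 19 samples, and eightfold is well beyond the twofold cutoff. With three to five replicates per group, it will pass comfortably with that control included.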